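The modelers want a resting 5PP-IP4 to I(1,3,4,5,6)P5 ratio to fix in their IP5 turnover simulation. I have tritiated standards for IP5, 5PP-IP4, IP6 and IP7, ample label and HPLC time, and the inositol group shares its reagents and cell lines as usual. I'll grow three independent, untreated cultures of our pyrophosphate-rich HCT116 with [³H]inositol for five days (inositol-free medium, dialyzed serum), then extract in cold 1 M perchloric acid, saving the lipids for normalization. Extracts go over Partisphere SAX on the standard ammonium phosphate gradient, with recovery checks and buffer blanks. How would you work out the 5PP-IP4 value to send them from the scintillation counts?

The arithmetic is simple because the tritium sits in the inositol ring. After five days, these pools should have approximately the same specific activity, so their count ratio approximates their molar ratio with no correction for phosphate number. Lipid normalization cancels out. Cold extraction limits pyrophosphate hydrolysis, and your recovery checks address what is lost.

The harder part is whether all the counts at the 5PP-IP4 position belong to 5PP-IP4. A standard shows where that compound elutes, but cannot show that nothing else does. It runs in the crowded region between the major IP5 and IP6, and cells contain minor IP5 isomers that your single IP5 standard does not represent. Since resting 5PP-IP4 is scarce, a small overlapping pool or the tail of the main IP5 peak could supply much of its apparent signal. Abundant IP7 in your line does not exclude that. Buffer blanks contain none of these metabolites, and three cultures would reproduce the same error, which the modelers would then fix in their simulation.

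You need a biological blank that retains ordinary inositol phosphates but cannot make the pyrophosphate. Ask the inositol group for IP6K1/2 double-knockout HCT116, or an IP6K inhibitor if they lack the line, and label and run those cells alongside yours. Loss of IP7 in the same trace will show that synthesis has been shut down.

If the candidate peak disappears, use its baseline-subtracted counts. If part remains, express that remainder relative to IP5 and subtract it from each untreated culture's ratio, treating the result as an estimate because removing the kinase activity may shift neighboring pools. In either case, correct for recovery and salt-dependent counting efficiency, and send the mean and spread of the three ratios of IP6K-dependent counts to I(1,3,4,5,6)P5 counts. If the peak does not measurably shrink, send an upper bound and have them vary the parameter from zero to that limit.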